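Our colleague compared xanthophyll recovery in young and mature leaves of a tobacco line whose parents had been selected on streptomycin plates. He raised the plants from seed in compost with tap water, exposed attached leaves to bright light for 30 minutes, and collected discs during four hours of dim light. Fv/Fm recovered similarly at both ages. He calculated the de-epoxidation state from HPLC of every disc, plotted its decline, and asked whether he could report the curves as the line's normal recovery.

His analysis is appropriate. Streptomycin becomes a concern when it is in the leaf during stress and recovery, blocking the chloroplast translation needed for photosystem II repair. Such leaves can hold on to zeaxanthin even when their Fv/Fm looks like that of controls, and the nuclear origin of the epoxidase does not rule this out. In this experiment, only the previous generation met the antibiotic. The measured plants grew from seed in compost and were never dosed, so there is no drug effect to separate out.

He should keep the usual index, 100 × (Z + 0.5A)/(V + A + Z), where the letters stand for zeaxanthin, antheraxanthin and violaxanthin. He should show the value reached at the end of exposure for each leaf age, since the starting points may differ, and compare the subsequent declines with individual plants as replicates. The Fv/Fm curves can appear alongside as the record of photosystem II recovery.

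No additional antibiotic control is needed. The curves can be reported as this line's recovery under the stated light conditions.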